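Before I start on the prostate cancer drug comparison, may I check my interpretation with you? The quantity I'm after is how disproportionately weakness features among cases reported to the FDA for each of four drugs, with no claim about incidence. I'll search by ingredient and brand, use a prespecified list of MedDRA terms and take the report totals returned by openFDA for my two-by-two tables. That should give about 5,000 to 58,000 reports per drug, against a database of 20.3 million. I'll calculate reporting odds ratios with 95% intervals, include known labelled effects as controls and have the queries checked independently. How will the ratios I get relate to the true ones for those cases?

Let's follow a case into our table and ask what each step does to it. Follow-up submissions could multiply it, but openFDA serves the latest version under each report ID. What survives is the same patient reported under different IDs, perhaps by a doctor and two manufacturers.

How much would that move us? Our ratio is the odds of weakness for the drug divided by the odds in the remaining reports, so uniform duplication cancels. If a drug's weakness cases were inflated by 15% and its other cases by 5%, with an evenly duplicated background, a true ratio of 2.0 would read about 2.2. Turning 1.0 into 1.5 would need 50% more inflation in that one cell. If weakness appears in roughly 3% of reports, even our smallest drug has 150 cases, so we would need about 75 extra copies. That is unlikely for a common, usually unremarkable symptom, though it can happen with a rare term supported by a handful of cases.

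Next comes the search itself. Adding separate totals for brand, ingredient and each term would count some reports repeatedly, whereas one query joined by OR counts each once. With exact matching of reaction terms, this is something our independent check should readily settle. The search also retrieves concomitant drugs, which suits our question provided we describe the cases as reports mentioning the drug.

So we should expect ratios close to the true ones for those reported cases, probably within roughly 10%, with intervals slightly too narrow because residual duplicates are not independent. Clear signals and large differences between drugs should hold, while borderline signals and near ties deserve no firm ranking. We can go ahead as planned, stating that duplicates under different IDs were not removed.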